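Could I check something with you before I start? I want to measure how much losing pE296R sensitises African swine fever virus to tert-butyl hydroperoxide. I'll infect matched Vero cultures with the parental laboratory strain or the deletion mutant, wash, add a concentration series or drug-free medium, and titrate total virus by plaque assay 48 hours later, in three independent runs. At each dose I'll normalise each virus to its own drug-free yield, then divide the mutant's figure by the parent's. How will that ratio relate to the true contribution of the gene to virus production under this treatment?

Let's write the ratio out. We have treated mutant over untreated mutant, divided by treated parent over untreated parent. Rearranged, that is the mutant-to-parent yield under peroxide divided by the same comparison without it. Any baseline growth defect therefore cancels, as does a constant difference in plaquing efficiency.

Could damage to the Vero cells mislead us? Peroxide will lower yields partly by harming the host, but matched cultures share that loss, so it largely divides out. It would take substantially different host injury between the two infections to distort the answer, and we have no particular reason to expect that while the monolayers remain viable.

We might also hit a floor, since we titrate residual inoculum along with progeny. That would pull the ratio toward one, but after washing and 48 hours of growth it should matter only at doses that nearly abolish production.

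So across doses with measurable replication, our ratio should fairly estimate the extra dependence on pE296R caused by treatment. A value of 0.2 means that the mutant retains one fifth as much of its yield as the parent does. If drug-free yields match, that also represents the gene's whole contribution under treatment. Otherwise, we multiply by the drug-free mutant-to-parent ratio to recover it.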